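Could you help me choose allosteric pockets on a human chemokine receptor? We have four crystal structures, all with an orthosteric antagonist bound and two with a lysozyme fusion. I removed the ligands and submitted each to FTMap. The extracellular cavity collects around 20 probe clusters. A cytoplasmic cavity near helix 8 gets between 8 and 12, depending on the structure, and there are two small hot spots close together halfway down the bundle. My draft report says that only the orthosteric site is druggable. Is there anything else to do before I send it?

Hold that conclusion if it rests on the 16-cluster rule. The rule comes from soluble proteins, and in GPCRs you should expect it to discard something like two in five real intrahelical and intracellular allosteric sites. Potent modulators can bind where the main hot spot holds just 7 to 13 clusters. The likely reason, in part, is that clusters are in limited supply, and orthosteric and lipid sites take their share. Judge each pocket by its rank within a structure.

1. Trim all four structures to the seven-helix domain, removing the lysozyme, and rebuild missing side chains. Otherwise probes are wasted on irrelevant surfaces and artificial holes.
2. Repeat FTMap and also run FTSite, which groups neighboring hot spots and ranks them by probe-protein contacts. Each can catch sites the other misses.
3. Keep every pocket that contains FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites. This is the change that matters most.
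4. Before rejecting your mid-bundle pair, see whether they share a cavity, with centers within about 5 Å. If so, add their counts and keep the pocket if the total ranks in the top three. Only individual examples support this step, so inspect the cavity yourself.
5. Accept a pass in any of the four structures, since conformation can shift a count twofold. Use counts to order the survivors, but set no lower cutoff, as none is validated.
6. Overlay the crystallographic antagonists and lipids to label their sites, which often come first.

Test the procedure on related receptors with known modulators, scoring a hot spot within 5 Å of the deleted ligand as a hit. Widen the rank limit if it misses them.

Report the survivors as candidates, because the false-positive rate is unknown. Your structures lack a modulator, which may reduce recovery, and neither program can rule out binding on the membrane-facing surface.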